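Magnetic shielding calculations are used to label the rings of excited molecules as aromatic or antiaromatic. For small fused rings, a popular method leans too far towards antiaromatic even when its own diagnostics look healthy. The reason is unknown, and it takes another method to expose the lean.

Survival curves are fitted to decide whether a treatment slows aging or lowers baseline mortality. A highly significant verdict can change in the next cohort, probably because the fitted parameters trade off while husbandry shifts death times. In each case, checks made inside one analysis miss what changes outside it.

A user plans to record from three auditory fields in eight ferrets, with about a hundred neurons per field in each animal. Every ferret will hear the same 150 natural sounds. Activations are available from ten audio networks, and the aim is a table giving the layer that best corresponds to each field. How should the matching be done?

"Best corresponds" needs a scoring rule, and repeating any one rule leaves its influence invisible. The rule stands where the chemist's method does, and a layer assignment is as fine a classification as "slower aging". Regression reweights units and can disregard features the cortex lacks. Representational similarity analysis (RSA) keeps them all. In human fMRI, the two often choose different layers although each replicates closely, so a single-metric ferret table may well overstate what is known.

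Unlike the survival problem, this one is unlikely to yield to another cohort, and unlike the chemist, you have no preferred reference method. We therefore recommend both cross-validated ridge regression and RSA. Express each winner as a depth from 0 to 1. Across network-field pairs, correlate depths between metrics, and compare that with each metric's agreement between halves of your animals. If the halves agree far better, label conflicting entries by metric and claim only what both support, perhaps just the fields' order.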